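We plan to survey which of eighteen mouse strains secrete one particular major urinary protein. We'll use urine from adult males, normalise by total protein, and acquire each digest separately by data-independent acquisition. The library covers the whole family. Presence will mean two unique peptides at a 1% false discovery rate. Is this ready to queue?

Your rule treats a specific marker as though it could never turn up in a negative. But uniqueness describes a database entry, and says nothing about an instrument's background. In conventional shotgun runs, samples lacking one gene of a close family can yield several of its unique peptides despite a 1% false discovery rate. Carryover or misassignment may be responsible. I'd suspect the same with your acquisition method, in which case a protein restricted to a few strains would look widespread.

Add a known producer and, ideally, a strain known to lack the gene, which should reveal any background. Check also that exclusive peptides span your target, because these proteins are so alike that there may be too few for a coverage test.

If there are enough, combine the residues they cover across all runs and calculate what fraction each strain recovers. Plot this against the mean intensity of a common set of non-overlapping peptides, and let a gap in your own data set the cutoffs. Don't carry this test over to mixed tandem mass tag batches, where negatives can be nearly fully covered. For your individual runs, accept strong signal throughout as presence, treat scattered traces as probable absence even when they pass two peptides, and check representative strains against full-length liver transcripts.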